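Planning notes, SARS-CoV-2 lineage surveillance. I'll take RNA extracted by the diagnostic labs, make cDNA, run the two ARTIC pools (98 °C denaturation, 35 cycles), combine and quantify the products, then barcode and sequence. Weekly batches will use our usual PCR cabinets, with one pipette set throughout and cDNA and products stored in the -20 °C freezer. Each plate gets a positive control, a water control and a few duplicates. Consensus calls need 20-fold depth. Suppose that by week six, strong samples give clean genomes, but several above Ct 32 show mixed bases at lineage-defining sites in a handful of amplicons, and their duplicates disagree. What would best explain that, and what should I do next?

Only the weak samples are affected, so I am looking for something that matters when genuine template is scarce. Above Ct 32, I may have only tens of copies or fewer per reaction. An early reverse transcription or polymerase error could then become a substantial fraction of the reads and differ between duplicates. But those errors should be scattered across the genome, with little preference for lineage-defining sites. True coinfection could affect those sites, but should also appear in strong samples.

Carryover fits much better. Thirty-five cycles produce billions of copies per microlitre, and I am opening, combining and quantifying those products with the same pipettes I use for setup, then storing them with the cDNA. Each old amplicon carries the primer sites for the next run. A few molecules would vanish against a strong sample but compete with a weak one, landing randomly in different amplicons and duplicates. Heating to 98 °C simply denatures them for amplification, and 20-fold depth offers no protection because contaminant reads count too. One clean water control would not exclude such sporadic events.

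Cross-contamination at extraction or barcode misassignment remains possible, although I would expect either to reflect samples processed alongside these. Alleles from lineages present only in earlier weeks would point strongly to old products.

My best explanation is therefore amplicon carryover from my own workflow. I will withhold the affected calls, review earlier weak samples, and compare the unexpected alleles with previous runs. I will sequence several water controls and test swabs from the pipettes, cabinets and freezer. Then I will separate pre-PCR and post-PCR work, with dedicated pipettes, filter tips, coats and freezers and one-way movement, clean with bleach, and replace opened reagents. Once the blanks are clean, I will repeat the affected samples in duplicate from original RNA or fresh extracts, accepting only concordant calls.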